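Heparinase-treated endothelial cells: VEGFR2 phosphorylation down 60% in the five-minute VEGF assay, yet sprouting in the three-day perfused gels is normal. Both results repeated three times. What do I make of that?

Both results can be right. I'd consider these explanations in order:

1. Heparan sulfate grew back, which largely happens within a day or two of a single treatment. Stain gels with 10E4 at 0, 24 and 72 hours. If it returns, replenish enzyme at least daily or knock down EXT1.
2. The remaining 40% of signal is enough, or signaling catches up later. Run a 5 to 60 minute pVEGFR2 and pERK time course, and test sprouting at lower VEGF doses.
3. Flow or other growth factors drive the sprouting. A VEGFR2 inhibitor will show whether it needs that receptor.

Start with the staining, including a heat-inactivated enzyme control. Until you know that depletion lasts, you can't call heparan sulfate dispensable for sprouting.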